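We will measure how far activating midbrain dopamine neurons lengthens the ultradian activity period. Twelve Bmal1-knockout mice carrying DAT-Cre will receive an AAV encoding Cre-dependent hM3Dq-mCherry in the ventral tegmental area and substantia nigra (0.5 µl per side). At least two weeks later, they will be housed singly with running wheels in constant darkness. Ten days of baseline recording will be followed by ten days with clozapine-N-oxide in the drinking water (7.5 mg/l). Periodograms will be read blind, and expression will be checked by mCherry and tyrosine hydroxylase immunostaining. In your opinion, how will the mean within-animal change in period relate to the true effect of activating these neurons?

Let's start with what we are subtracting. Each mouse supplies its own baseline, so genotype, surgery and individual rhythm largely cancel. Without Bmal1, and in darkness, we have no circadian rhythm obscuring the roughly four-hour cycle, and ten days gives us about sixty baseline cycles. What remains is activation plus anything else that changes in the second block.

One candidate is the drug itself, since some clozapine-N-oxide converts to clozapine. If a mouse drinks roughly 3 to 5 ml daily, we deliver about 1 to 1.5 mg/kg spread across the day, and only a small fraction becomes clozapine. That can engage the very sensitive hM3Dq receptor, but is unlikely to do much at native receptors. To explain a substantial lengthening, it would have to shift the rhythm by an hour or more. Dopamine receptor blockade would also be expected to shorten the period, if anything.

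We should also consider time, because treatment always comes second. Mice adapt to wheels, Bmal1 knockouts gradually lose mobility, and viral expression may still be rising after two weeks. However, wheel adaptation and declining mobility should mainly alter the amount of running, and we have little reason to expect a large, consistent period shift over twenty days. Expression has had at least twenty-four days to develop when dosing starts. We can check for drift by comparing early and late baseline, while a washout or a few mCherry-only mice given the drug would provide further confirmation.

So we should expect the mean within-animal change to be a reasonable estimate of the true effect, showing a lengthening with drug and order biases that are small by comparison. Its size will describe the activation achieved with this dose and viral coverage, which need not be the maximum these neurons can produce.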